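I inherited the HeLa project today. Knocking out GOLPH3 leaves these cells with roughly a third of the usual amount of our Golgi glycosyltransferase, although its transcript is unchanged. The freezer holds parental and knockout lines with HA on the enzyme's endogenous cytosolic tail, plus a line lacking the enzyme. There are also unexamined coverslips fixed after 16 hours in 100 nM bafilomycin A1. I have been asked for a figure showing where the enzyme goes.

My first impulse is to score those coverslips for overlap with LAMP1. But the pump that bafilomycin inhibits also acidifies the Golgi and endosomes. After 16 hours, most rescued enzyme could be stuck in the Golgi, and I might wrongly dismiss lysosomes. A restored band wouldn't help, since blocking either transport or digestion would produce it.

So the figure has to rest on lysosomes from cells that never saw that drug. I need parental and knockout cells in two sets, one untreated and one given E64d, leupeptin and pepstatin A for the final 24 hours. I mustn't skip the second set, because digestion could leave knockout lysosomes with even less enzyme than parental ones.

First I'll blot untreated lysates for HA, keeping the bottom of the gel and exposing long. Tail stubs may survive where staining shows nothing.

Then I'll feed dextran-coated magnetite for 24 hours, chase for 24, homogenize without detergent, and pass the postnuclear supernatant over a magnetic column. GM130 and calnexin will tell me about Golgi and ER carryover. I'll divide precursor, mature enzyme and fragments by LAMP1 and compare genotypes in each set. Some enzyme may be lysosomal normally, so I'm looking for an increase with fragments, or one uncovered by the inhibitors.

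I'll also stain both sets for the enzyme and LAMP1, setting background with the enzyme-null line because antibody dots can mimic residual Golgi signal. On the old coverslips, I'll measure Golgi and lysosomal signal separately, each over whole-cell signal, and read them beside a blot testing whether bafilomycin reduces the stubs. If the enzyme is normally cleaved, I'll inhibit that protease and isolate again to see whether delivery needs cleavage.

I should word the legend cautiously. The exit block is an inference from localization, and inhibitors don't reveal cargo in every line, so empty lanes would leave my question open.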